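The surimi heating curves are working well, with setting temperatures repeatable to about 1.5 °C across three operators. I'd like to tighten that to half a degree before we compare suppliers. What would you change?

I'd first standardise the paste's history, because salted surimi starts setting before it reaches the rheometer. Fix the thawing and chopping times, match moisture and salt (say 78% and 2.5%), keep the paste below 10 °C, and load at a fixed interval after mixing, such as 15 minutes on ice.

Before making new runs, put the existing curves through one analysis script, which may remove some scatter for free. Then have each operator run one shared paste in triplicate, in rotating order. If they agree, preparation is the source. If they don't, tighten loading: use the same mass, gap, closing speed and oil seal, followed by a 5 minute rest at 10 °C. Heating at 1 °C/min under a hood also limits thermal gradients.

Half a degree on single runs may be out of reach, but you can get there on supplier means. If 1.5 °C is your full spread, the standard deviation is probably near 0.5 °C, and six independent preparations give a 95% interval of about ±0.5 °C. For the comparison itself, use one operator, randomise the order and include at least three lots per supplier, since lot differences may exceed your measurement error.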